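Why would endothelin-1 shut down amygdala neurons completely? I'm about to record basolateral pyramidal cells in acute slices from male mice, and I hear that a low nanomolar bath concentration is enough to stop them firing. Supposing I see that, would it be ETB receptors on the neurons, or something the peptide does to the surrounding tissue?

The effect is real, but its mechanism is unsettled. These cells fire no evoked spikes at 1 nM, while at 200 pM they fire more slowly. That partial effect requires ETB receptors, though their location on neurons isn't established, and it doesn't prove that total silence arises the same way.

You could be seeing the upper end of neuronal inhibition. Vascular disturbance or injury is also possible, since less conclusive observations point to constricted large vessels and unstable recordings from 1 nM upward. Vehicle can't discriminate between these, and neither can a blocker that also prevents constriction.

To learn whether your silent cells are usable, step a few fresh slices from 200 pM to 1 nM. Watch firing, membrane potential at rest, input resistance, series resistance and the width of an adjacent vessel. Look for spikes returning with larger currents or washout, remembering that this peptide comes off slowly. Collect your main data at 200 pM, and call nanomolar silence inhibition only where healthy cells in unmoving tissue can fire again.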